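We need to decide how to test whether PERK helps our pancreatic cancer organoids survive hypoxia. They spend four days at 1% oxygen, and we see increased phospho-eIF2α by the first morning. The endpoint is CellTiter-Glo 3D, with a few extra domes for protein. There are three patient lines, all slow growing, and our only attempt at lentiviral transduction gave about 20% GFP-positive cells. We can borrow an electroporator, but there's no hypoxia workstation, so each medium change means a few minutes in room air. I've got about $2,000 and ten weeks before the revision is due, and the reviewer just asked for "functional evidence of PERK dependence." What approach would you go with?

I'd use two unrelated PERK inhibitors across all three lines. Selecting and expanding slow organoids from 20% transduction could consume your ten weeks.

1. In weeks 1 to 3, expand cultures and titrate GSK2656157 (0.1 to 1 µM) and AMG PERK 44 (0.5 to 5 µM). Choose the lowest doses that block overnight hypoxic phospho-eIF2α or ATF4 induction. The AMG compound matters because GSK2656157 also inhibits RIPK1.
2. In weeks 4 to 8, compare vehicle and both inhibitors in normoxia and 1% oxygen, aiming for three independent runs with four wells per condition. Add 200 nM ISRIB if material allows, to test the downstream pathway.
3. Dose an hour or two before hypoxia, with enough medium to avoid feeding for four days. Keep protein domes on separate plates and lyse immediately.
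4. Normalize to vehicle at each oxygen level and test the drug by oxygen interaction. You need a greater loss under hypoxia. Since ATP also reflects metabolism and growth, confirm death with propidium iodide imaging in parallel wells.

The compounds should leave roughly half your budget for matrix and assay reagents. If the editor insists on genetics, electroporate Cas9 RNPs against EIF2AK3 into your fastest line and assay the pool after confirming PERK loss. Ask now, because that would need to start immediately.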